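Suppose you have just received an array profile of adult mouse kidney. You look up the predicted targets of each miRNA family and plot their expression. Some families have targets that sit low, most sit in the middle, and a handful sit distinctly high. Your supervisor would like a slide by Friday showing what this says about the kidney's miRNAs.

You see three groups, but your slide needs only two labels. The low group gets "candidate abundant miRNAs." The middle and high groups share "no detected repression."

Why can't we call the high group the rarest? Because those miRNAs are not detectably scarcer than the middle ones. The middle probably already holds many miRNAs too rare to do anything measurable, and you cannot repress less than not at all. High target sets also tend to carry long, GC-poor 3′UTRs, so you may be looking at a property of the genes. That explanation is unproven, but do plot length and GC content for your three groups.

Now, who earns the first label? Use expressed genes, conserved seed matches and families with more than 50 expressed targets. Your background is every expressed predicted target. Run Wilcoxon rank sum and Welch tests on log values, looking downward only, at p < 0.1. Then take about as many families with the highest ratio of targets below to targets above the background median. Anything on two lists deserves a bench assay, though some will disappoint you.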